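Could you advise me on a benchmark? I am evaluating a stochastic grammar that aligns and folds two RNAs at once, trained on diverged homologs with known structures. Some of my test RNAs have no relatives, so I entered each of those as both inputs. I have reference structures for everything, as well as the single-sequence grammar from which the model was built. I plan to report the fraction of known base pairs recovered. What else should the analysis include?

These predictions come from parameters learned on diverged RNAs, where conservation can signal pairing. A duplicated input is conserved everywhere, loops included, so the model may call extra pairs. Your measure, sensitivity, would miss this. Expect it to stay level while positive predictive value (PPV) drops, perhaps by up to ten points. The evidence is narrow and the explanation untested, so check your own model.

Train both grammars on the same structures. Fold each target alone, with itself and, where possible, with a diverged homolog, scoring only the target. Report sensitivity (correct/reference pairs) beside PPV (correct/predicted pairs). Sensitivity divided by PPV gives predicted pairs per reference pair. If duplication raises that ratio while sensitivity holds steady, the model is overcalling. If sensitivity plunges, inspect the code.

From the emissions, also compute P(base pair unchanged) divided by the product of the two unpaired bases' probabilities of being unchanged. A value above one suggests that identity favors pairing, though transitions contribute too.

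For actual predictions, use partners of about 55–80% identity, and fold RNAs without relatives alone.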